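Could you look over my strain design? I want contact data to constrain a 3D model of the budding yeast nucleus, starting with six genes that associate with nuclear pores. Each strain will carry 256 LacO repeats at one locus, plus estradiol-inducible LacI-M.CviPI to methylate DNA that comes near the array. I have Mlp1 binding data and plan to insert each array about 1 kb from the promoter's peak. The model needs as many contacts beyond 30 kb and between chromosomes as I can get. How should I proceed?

Each contact in your data will arise when accessible DNA comes near the enzyme on the array and is marked. The list therefore describes the array's position, and in budding yeast its length depends on how far that position lies from a pore attachment. An array within about 3 kb detects several-fold to over tenfold fewer long-distance contacts than one about 6–9 kb away, probably because tethering limits its movement. Local counts stay fairly steady, so your 1 kb strains could look healthy while supplying few of the constraints you need.

Here is the plan I would follow.

1. Use your Mlp1 peaks to mark all the attachment sites around each of the six genes.
2. Choose an insertion point about 6–9 kb along the DNA from the attachment. This is a working distance, and positions farther out also detect many contacts.
3. Measure from that point to the nearest peak in both directions. If you have landed close to a second peak, choose again.
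4. Insert the 256 LacO repeats and induce LacI-M.CviPI for two hours with 2 nM β-estradiol. Treat a no-array control the same way, and sequence to matched depth.
5. Count contacts beyond 30 kb or on other chromosomes separately from local ones. Keep each array's distance from its nearest peak beside those counts, and take it into account when comparing loci.
6. Enter every constraint at the coordinate of the array.

That last step matters as much as the placement. The longer lists will be less specific, with many pore-associated regions that unrelated viewpoints also detect. Attaching them to your six promoters would make the model enforce proximities that you never measured.

Redesign the six insertions at the offset positions, and let those positions be the viewpoints in your model.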